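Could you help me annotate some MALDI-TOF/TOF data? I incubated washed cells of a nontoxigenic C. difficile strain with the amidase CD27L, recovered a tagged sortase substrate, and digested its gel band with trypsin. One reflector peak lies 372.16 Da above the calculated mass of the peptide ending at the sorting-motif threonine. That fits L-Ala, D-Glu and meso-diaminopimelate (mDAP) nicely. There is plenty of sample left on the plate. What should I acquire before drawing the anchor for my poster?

Peaks like this arise from every enzyme active during release, which can include the cells' own hydrolases. CD27L is only a presumed amidase, and stems it releases from intact cells can lack L-Ala. Your stem most likely has D-Glu first, mDAP second and D-Ala last. Its formula equals that of your proposed tripeptide, so no reflector measurement can separate them.

1. Look for additions of 301.127 Da (Glu and mDAP) and 358.149 Da (those plus Gly). These alanine-free forms corroborate trimming.
2. Fragment your peak, since this is what decides the order. Loss of 129.043 Da with Ala retained, leaving y ions shifted by 243.122 Da, puts Glu first. Loss of 89.048 Da puts Ala at a C terminus. An untrimmed tripeptide should instead lose 71.037 and 200.080 Da.
3. Require several agreeing ions that the protein's own residues cannot explain.
4. Confirm attachment through mDAP using threonine-containing y ions shifted by 172.085 Da.

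If fragmentation is poor, draw D-Glu first and label the order provisional.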